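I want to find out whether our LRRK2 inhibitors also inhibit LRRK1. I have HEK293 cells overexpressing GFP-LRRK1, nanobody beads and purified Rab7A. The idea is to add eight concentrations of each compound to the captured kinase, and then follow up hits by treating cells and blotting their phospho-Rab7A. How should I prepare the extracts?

Your two experiments ask different things of an extract. One needs an enzyme that still works afterwards, and the other only needs a product brought into solution. A buffer that solubilises well can also unsettle a protein's active form, so choosing by band strength can select the worst buffer for catalysis.

On your beads, that would mean a feeble vehicle control, little room to see inhibition, and noisy curves that could let a cross-reactive compound pass as selective.

So don't borrow the customary LRRK2 buffer for that part. On the limited evidence available, 1% Triton X-100 yields plenty of LRRK1 with low activity, perhaps by separating a multimer. Use 0.3% CHAPS, or costlier 1% digitonin, for activity more like that of recombinant enzyme.

Lyse on ice in about 0.5 mL of HEPES-buffered CHAPS per 10 cm dish, with protease and phosphatase inhibitors. Clarify, bind 1 mg to 10 µL of beads for two hours in the cold, and wash without Triton. Check the vehicle control against recombinant LRRK1. For the treated-cell blots, use Triton throughout, since the milder detergents leave you with about half the Rab7A.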